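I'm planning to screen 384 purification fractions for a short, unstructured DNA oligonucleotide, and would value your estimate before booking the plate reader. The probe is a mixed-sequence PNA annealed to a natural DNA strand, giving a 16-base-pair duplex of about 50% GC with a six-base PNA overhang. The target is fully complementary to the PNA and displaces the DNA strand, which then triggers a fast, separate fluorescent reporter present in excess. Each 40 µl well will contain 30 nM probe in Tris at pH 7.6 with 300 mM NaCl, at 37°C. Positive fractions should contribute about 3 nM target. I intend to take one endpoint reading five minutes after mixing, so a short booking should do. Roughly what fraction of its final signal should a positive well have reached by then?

The usual estimate treats a six-base toehold as enough for a rate constant near 10⁶ M⁻¹ s⁻¹. With probe in tenfold excess, the exponent at five minutes would be 10⁶ × 30 × 10⁻⁹ × 300 = 9, giving 1 − exp(−9), essentially full signal.

Several possible delays can be dismissed. The target is unstructured, the reporter is fast and in excess, and the probe is barely depleted. The extra six base pairs also make displacement thermodynamically favourable.

However, that rate constant belongs to all-DNA systems, where branch migration is quick enough that a bound target usually finishes before falling off. Here, every step requires opening a PNA–DNA pair, which is generally more stable. The target forms an equivalent pair, so the exchange is energetically balanced, but the barrier to each step may be higher across all sixteen positions.

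Stronger binding to the PNA toehold could compensate by holding the target longer. Against that, a neutral single-stranded overhang may collapse on itself and be less accessible, and 300 mM salt does not stabilise PNA pairing as it does DNA pairing. Nothing stated guarantees the DNA rate, and a slowdown of ten- to a hundredfold is a plausible risk.

At 10⁵ M⁻¹ s⁻¹, the exponent becomes 9/10 = 0.9, and 1 − exp(−0.9) is about 59%. At 10⁴, it becomes 9/100 = 0.09, and 1 − exp(−0.09) is about 9%. For an intermediate 3 × 10⁴, it is 9 × 0.03 = 0.27, and 1 − exp(−0.27) is about 24%.

The best planning estimate is roughly a quarter of the final signal. Confidence in that figure is low, since the rate is a judgement, but substantial incompleteness is more likely than not. Before booking the screen, follow one 3 nM positive and a blank to plateau, and set the incubation from that curve, provisionally allowing an hour.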